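Whatever you attach to a molecule in order to follow it can block its contacts or give it new ones.

Microbiologists detect proteins injected into host cells by fusing an enzyme to them. Some are delivered efficiently only with the enzyme at one particular end, possibly because it otherwise masks a signal or upsets folding. A real substrate can score negative.

RNA chemists fish for a small molecule's targets with a light-activated probe. Build the capture tag into that probe, and background can bury the true target, probably because the tag or its linker clings to RNA. In both fields, the detection device produces the negative.

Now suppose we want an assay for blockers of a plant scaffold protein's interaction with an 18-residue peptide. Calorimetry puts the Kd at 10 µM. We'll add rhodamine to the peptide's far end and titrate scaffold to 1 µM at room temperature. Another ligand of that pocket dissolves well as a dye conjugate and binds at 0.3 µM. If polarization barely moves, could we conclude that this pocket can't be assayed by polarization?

We would be judging the pocket by one decorated molecule, whose failings may be its own. Rhodamine is our enzyme fusion or capture tag. It might take the peptide out of solution, even from the far end, which you could check by spinning the sample and measuring what remains. And even a harmless dye leaves only about 9% bound. We could abandon a perfectly good pocket.

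Moving the label won't strengthen weak binding, and we can't attach it afterwards, because we read it during binding. But we can give it to a different molecule. Make the tighter, dye-tolerant ligand your tracer, measure its Kd, and use about 0.33 µM scaffold with 50 nM tracer. Keep the 18-residue peptide unlabelled and titrate it to 200 µM. It should displace the tracer, giving you both a validated assay and your positive control.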